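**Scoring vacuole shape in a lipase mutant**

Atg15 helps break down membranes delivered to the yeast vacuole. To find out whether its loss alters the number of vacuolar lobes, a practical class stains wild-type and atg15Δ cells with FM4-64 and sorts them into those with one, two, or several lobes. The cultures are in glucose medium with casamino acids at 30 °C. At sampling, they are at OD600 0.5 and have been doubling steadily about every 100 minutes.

Growth stage determines how long to wait after staining. In early stationary phase, dye transport slows enough to warrant roughly 3 hours for wild type and a separately tested chase for the even slower atg15Δ strain. Steady doubling at low density, however, places these cultures in log phase, where the ordinary procedure applies. Pulse both strains, wash out the dye, and chase for 30 minutes at 30 °C. Confirm the outlines in transmitted light as usual, then count the lobes and compare their distributions.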